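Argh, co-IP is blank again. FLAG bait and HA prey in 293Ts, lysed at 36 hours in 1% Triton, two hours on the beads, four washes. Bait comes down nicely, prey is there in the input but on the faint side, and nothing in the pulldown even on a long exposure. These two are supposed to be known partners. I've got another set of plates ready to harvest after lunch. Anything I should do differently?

My best bet is that the complex is falling apart during lysis and washing, with low prey expression making the remainder hard to see. Your bait comes down, so the beads are fine.

For today, lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol and 0.3% NP-40 (or Triton), with protease and phosphatase inhibitors. Pool two plates if you can and keep it concentrated, about 0.5 mL per 10 cm dish. Use the lysate fresh, bind for one to two hours at 4 °C, then do three quick, cold washes in 0.1% detergent. If either partner is a membrane protein, use 1% digitonin or DDM for lysis instead, with 0.1% in the washes.

If you can spare a plate, crosslink it in parallel to catch a transient interaction. Rinse with PBS, add 1 mM freshly made DSP in PBS for 30 minutes at room temperature, and quench with 20 to 50 mM Tris for 15 minutes. Reducing sample buffer will cleave the crosslinks. Include a prey-only control if you have one, since both changes can raise background.

Elute in a small volume and load most of it beside 1 to 2% input. Often only a few percent of the prey comes down, so a faint input can mean an invisible pulldown. Run the unbound fraction and the insoluble pellet too. Prey mostly in the pellet means poor extraction, so try brief sonication, plus Benzonase if it's nuclear. If it's faint everywhere, shift the next transfection to about 1:3 bait to prey. A signal only with DSP points to a labile complex.

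If it's still blank, check whether the published interaction needed a stimulus or a particular isoform, then try pulling on HA and moving the tags to the other ends.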